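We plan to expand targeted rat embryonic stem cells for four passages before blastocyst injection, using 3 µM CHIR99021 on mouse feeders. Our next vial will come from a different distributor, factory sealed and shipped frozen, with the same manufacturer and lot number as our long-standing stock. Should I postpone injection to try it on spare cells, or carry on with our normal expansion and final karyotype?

A change of seller makes me ask whether the material is changing too. Separately made products can meet one specification and still carry different impurities. With CHIR99021, a different product can double aneuploidy in rat embryonic stem cells within about three passages while growth looks normal, so a new source needs split cultures and karyotypes before it touches the working stock.

That requires a difference in manufacture, though, and your two vials come from one lot. The distributor hasn't repacked the powder, so whatever accompanies the inhibitor in the next vial is already in your medium.

Carry on, and keep your injection slot. Make up the stock as usual, use it at 3 µM, and record the lot with your routine karyotype before injection.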